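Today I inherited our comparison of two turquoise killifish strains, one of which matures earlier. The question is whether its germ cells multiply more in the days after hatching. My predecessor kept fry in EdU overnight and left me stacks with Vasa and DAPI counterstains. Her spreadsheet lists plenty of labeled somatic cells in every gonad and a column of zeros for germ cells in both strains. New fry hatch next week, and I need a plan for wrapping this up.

The essential move is to switch to phospho-histone H3 (pHH3), amplify it with tyramide, and accept staining across the whole nucleus as positive. This mark needs no uptake, and that scoring rule keeps the prophase cells I'd lose by looking only for metaphase and anaphase.

I distrust the zeros because zebrafish larvae can give the same picture while their germ cells multiply. Labeled soma is no guarantee. The evidence is mixed even among zebrafish labs, and I don't know whether it applies to killifish, so I'll build in a check.

1. I'll use spare fry to titrate proteinase K, primary antibody and tyramide time against a no-primary control, then lock those settings.
2. Closely staged fry will go into 4% paraformaldehyde overnight at 4°C, followed by at least 16 hours in methanol at −20°C.
3. After rehydration, I'll clear any troublesome pigment for 10–15 minutes with 3% H2O2 and 0.5% KOH, then permeabilize with proteinase K.
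4. Blocking takes one hour in PBS containing 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
5. Mouse anti-pHH3 and rabbit anti-Vasa stay on overnight at 4°C. The first gets an HRP secondary and fluorescent tyramide, and the second gets a fluorescent secondary at 1:500. DAPI goes on last.
6. I'll scan each entire gonad at 5 µm spacing or finer, tally each cell once, and work out 100 × pHH3-positive germ cells / all germ cells.

Amplification might pick up G2 cells, so I can compare strains with this number but can't call it a division rate or set it beside somatic EdU percentages.

For the check, I'll count germ cells every other day, allowing that totals may separate a couple of days after the index does. Cleaved caspase 3 will help me spot differences in death. If the population grows over the ages she labeled, her zeros were false negatives.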